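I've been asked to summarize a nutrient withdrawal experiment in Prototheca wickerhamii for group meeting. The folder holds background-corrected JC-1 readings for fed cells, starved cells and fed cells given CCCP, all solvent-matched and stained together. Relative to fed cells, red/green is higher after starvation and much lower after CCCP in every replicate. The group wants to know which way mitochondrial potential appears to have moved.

These readings arise because JC-1 accumulates in polarized mitochondria and forms red aggregates, while its monomers fluoresce green. Interpretation breaks down when an uncoupler fails to lower the ratio or raises it, as can happen in this species. Here CCCP lowered it sharply in the same cells and staining session, so I can use the ordinary reading. I'll divide each starved ratio by its fed counterpart, plot the fold changes, and present the increase as consistent with hyperpolarization. A firm claim would need a second validated probe.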